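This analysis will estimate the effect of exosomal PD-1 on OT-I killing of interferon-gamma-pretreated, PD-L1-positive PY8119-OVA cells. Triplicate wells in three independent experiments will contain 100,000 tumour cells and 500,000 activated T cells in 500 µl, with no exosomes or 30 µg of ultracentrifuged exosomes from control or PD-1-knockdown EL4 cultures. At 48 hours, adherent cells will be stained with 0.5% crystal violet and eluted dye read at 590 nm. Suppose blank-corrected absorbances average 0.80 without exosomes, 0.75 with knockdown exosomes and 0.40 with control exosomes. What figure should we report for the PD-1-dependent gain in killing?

Crystal violet measures the adherent cells left, so I first wonder whether lymphoma exosomes could lower the signal by harming the tumour cells directly. General toxicity would have to remove about half the signal to explain this result. Yet the same dose of knockdown exosomes moves it only from 0.80 to 0.75, about 6%. A direct effect would therefore have to be both large and specific to the PD-1-bearing preparation. Wells without T cells would test that, but relief of PD-L1 inhibition is much likelier with PD-L1-positive targets and activated OT-I cells.

The comparison that isolates PD-1 is control against knockdown exosomes. The difference is 0.75 minus 0.40, or 0.35, and dividing by 0.75 gives 0.47. Since every condition contains T cells, this describes the extra loss among cells that would otherwise have remained. Absolute percentage killing would need a tumour-only value.

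I would report the PD-1-dependent gain as about 47% fewer surviving adherent tumour cells with control exosomes than with knockdown exosomes. Alongside it, I would give survival relative to T cells without exosomes, which is 50% and 94%, respectively.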